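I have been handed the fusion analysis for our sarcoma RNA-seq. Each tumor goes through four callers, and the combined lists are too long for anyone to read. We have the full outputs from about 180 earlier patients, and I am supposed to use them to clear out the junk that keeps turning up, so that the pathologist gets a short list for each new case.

If I count every reported pair, one noisy caller could make a real driver look common, and I would delete it. So I need caller identities attached to every call, old and new, and agreement must come first. I'll require two callers within a sample, then calculate the fraction of earlier patients meeting that rule for each pair. I'll drop pairs above 10%, provided that comfortably exceeds our commonest driver's prevalence, sparing known pathogenic pairs. Where just one caller keeps reporting a pair, I'll discount its vote and review the others. This counting is reasoned rather than proven, so I'll check that confirmed fusions survive.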